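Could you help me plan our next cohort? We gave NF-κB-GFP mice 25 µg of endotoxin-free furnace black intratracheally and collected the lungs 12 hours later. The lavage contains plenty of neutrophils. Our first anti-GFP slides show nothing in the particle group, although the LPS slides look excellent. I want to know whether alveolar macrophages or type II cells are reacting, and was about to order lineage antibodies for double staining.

Use the next cohort to purify both populations and measure their target genes by qPCR. Wild-type animals will do. Carbon can inflame a lung while leaving every cell GFP-negative, and lineage antibodies cannot assign an absent signal. Weak activation probably escapes a stain that readily detects LPS, though that explanation is unproven.

Run vehicle, carbon and LPS with at least four independent preparations each at 12 hours, plus macrophage collections at 3 and 6 hours. Sort lavage macrophages away from neutrophils. From perfused, dispase-digested lungs, take CD45-negative cells, deplete fibroblasts and confirm pro-surfactant protein C staining.

Assay Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. ΔCt is the target Ct minus the average for Actb and Hprt. Induction is 2^(−ΔΔCt), where ΔΔCt is treated minus time-matched vehicle ΔCt within that population.

Several consistently induced genes identify a responder, whatever your slides show. If targets remain flat throughout but rise with LPS, report no detectable response. Finally, check that the induced chemokines appear in your lavage fluid.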